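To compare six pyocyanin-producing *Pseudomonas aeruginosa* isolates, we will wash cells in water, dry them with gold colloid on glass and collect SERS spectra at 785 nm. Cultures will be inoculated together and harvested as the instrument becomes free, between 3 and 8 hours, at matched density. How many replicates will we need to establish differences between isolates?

Before counting replicates, note that cells of different ages will be dried, which may break them open. A preparation that exposes the interior records whatever was there at harvest, and that can change quickly. An isolate sampled late could show pigment that one sampled early lacks, so queue order would pass for identity. Repeating that schedule would only reinforce the error.

With silver, drying apparently frees pyocyanin from washed cells. In one strain it dominates at 6 hours but not at 3 or 24, despite the colour of the oldest broth. Gold needs its own check. Start each isolate at optical density 0.15, sample those three times in triplicate on three days, and compare with pyocyanin and nucleobase standards. Then stagger inoculations to harvest at one reproducible phase, and set replicate numbers from the variation at that phase.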